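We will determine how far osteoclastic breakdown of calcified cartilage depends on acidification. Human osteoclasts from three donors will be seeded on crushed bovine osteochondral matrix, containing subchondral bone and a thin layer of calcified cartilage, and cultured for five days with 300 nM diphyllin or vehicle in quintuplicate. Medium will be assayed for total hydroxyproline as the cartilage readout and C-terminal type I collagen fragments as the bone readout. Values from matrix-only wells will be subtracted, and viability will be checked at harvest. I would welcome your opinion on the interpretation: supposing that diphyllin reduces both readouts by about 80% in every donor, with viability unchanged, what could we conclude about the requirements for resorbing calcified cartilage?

The interpretation depends on where the hydroxyproline comes from. It occurs in both the type I collagen of bone and the type II collagen of cartilage, so a total assay cannot distinguish them. This substrate contains subchondral bone with only a thin layer of calcified cartilage, and osteoclasts resorb bone readily. Bone is therefore likely to supply most of the signal. Subtracting matrix-only wells removes passive release, but leaves all the cell-driven release from bone.

That contribution is large enough to change the conclusion. As a rough illustration, if bone supplies 90% of the hydroxyproline and its release falls by 89%, the total falls by 80% with cartilage breakdown entirely unaffected. If bone release falls by 78% and cartilage breakdown stops completely, the total again falls by about 80%. The type I fragment assay cannot resolve this by subtraction, because it measures a particular cleavage product that need not track total bone collagen release exactly. Agreement between the readouts and across donors is just what would occur if both mainly measured bone.

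A type II collagen marker such as C2M would address this, provided it does not cross-react with the abundant type I fragments. Substantial cross-reaction is unlikely for a sequence-specific neoepitope assay, and medium from osteoclasts on cortical bone alone would check it. This is a much smaller concern than hydroxyproline's complete lack of specificity.

The supposed result would show that collagen release from the mixed matrix, probably mostly bone resorption, depends strongly on acidification, without evident toxicity. It would not establish whether calcified cartilage resorption requires acidification. To answer that, replace hydroxyproline as the cartilage readout with a type II-specific assay, include the bone-only control, and confirm that vehicle cultures release the marker above matrix-only levels. Because C2M reports only metalloproteinase cleavage, histology of cartilage erosion or cultures on isolated calcified cartilage would be needed to extend the finding to resorption of the tissue as a whole.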